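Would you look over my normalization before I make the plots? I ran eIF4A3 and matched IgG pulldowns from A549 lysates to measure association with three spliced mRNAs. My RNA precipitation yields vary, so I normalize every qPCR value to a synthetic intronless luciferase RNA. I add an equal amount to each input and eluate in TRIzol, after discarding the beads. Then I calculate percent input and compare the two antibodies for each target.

Rejecting your luciferase standard because it lacks introns would discard a sound correction. Cellular intronless mRNAs can bind eIF4A3 and Casc3, so using them as background may understate enrichment. Results on that are mixed, and such references need testing against a control IP and depletion. Your standard arrives after the beads are gone and the proteins are denatured, so binding cannot affect its recovery. Carry on by subtracting its Cq from each target's Cq in the same sample, calculating percent input from the corrected values, and dividing eIF4A3 recovery by IgG recovery for each amplicon.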